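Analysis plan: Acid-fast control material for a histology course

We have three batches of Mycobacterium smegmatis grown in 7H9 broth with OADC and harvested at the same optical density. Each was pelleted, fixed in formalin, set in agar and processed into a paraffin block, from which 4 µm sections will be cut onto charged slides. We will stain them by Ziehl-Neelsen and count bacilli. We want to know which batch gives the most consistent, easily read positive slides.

The natural first choice is to bake the slides, stain them routinely and compare the counts, and that is the right choice here.

Broth-grown mycobacteria cause trouble when a drop of culture is dried directly on glass. Heat and albumin hold such a smear poorly, and it needs UV-C after heating to make the albumin adhesive. Our cells, however, are embedded in blocks and reach the slide within sections. Their attachment does not depend on a film of dried medium, so we will follow ordinary histology practice.

1. We will cut three sections at each of three depths in every block, because bacilli may be unevenly distributed through a pellet.
2. We will drain the slides, bake them at 60°C for one hour, dewax them and bring them through graded alcohols to water.
3. We will stain all batches in one run with known positive and negative sections, so that differences between runs cannot be mistaken for differences between batches. If either control fails, we will repeat the run.
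4. We will inspect each section, record any folded, torn or incomplete ones, and replace them with adjacent sections.
5. A colleague will code the slides. The reader will count acid-fast bacilli in 20 systematically spaced fields per section at 1,000×, noting color intensity and any clumps too dense to count.
6. We will calculate the mean count per field for each section. For each batch, we will report the average of the nine section means and their coefficient of variation, which is the standard deviation divided by the mean.
7. Among batches with bright, readily found rods at every depth, we will choose the one with the lowest variation.

A low count in an intact section will be taken to mean that this part of the block contains few stainable bacilli. With one block per batch, our conclusions will apply to these blocks only.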